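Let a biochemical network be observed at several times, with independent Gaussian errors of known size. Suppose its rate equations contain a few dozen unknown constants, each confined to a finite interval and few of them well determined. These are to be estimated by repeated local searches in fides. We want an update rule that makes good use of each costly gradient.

Gaussian noise makes the negative log-likelihood ½‖r‖² plus a constant, where r contains the standardized residuals. Their Jacobian J gives the gradient g = Jᵀr and Gauss-Newton curvature B = JᵀJ.

Writing v for the distances to the bounds that −g faces, rescale with D = diag(√v), so that ĝ = Dg and H = DBD + diag(|g|).

The natural next move is to minimize ĝᵀs + ½sᵀHs exactly within radius Δ. For this class of models in fides, however, that usually gives fewer successful searches per gradient evaluation than restricting s to two dimensions.

Hence take Q as an orthonormal basis for ĝ and the Newton direction −H⁺ĝ, with ⁺ denoting the pseudoinverse. Setting s = Qq leaves ĝᵀQq + ½qᵀQᵀHQq to be minimized over ‖q‖ ≤ Δ. The update is DQq, reflected at bounds as often as necessary.

Since laboratories obtain different rankings, verify yours from roughly 100 common starts, counting endpoints within two negative log-likelihood units of the joint best, both in total and per gradient evaluation. Adopt DQq unless exact steps prove clearly superior.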